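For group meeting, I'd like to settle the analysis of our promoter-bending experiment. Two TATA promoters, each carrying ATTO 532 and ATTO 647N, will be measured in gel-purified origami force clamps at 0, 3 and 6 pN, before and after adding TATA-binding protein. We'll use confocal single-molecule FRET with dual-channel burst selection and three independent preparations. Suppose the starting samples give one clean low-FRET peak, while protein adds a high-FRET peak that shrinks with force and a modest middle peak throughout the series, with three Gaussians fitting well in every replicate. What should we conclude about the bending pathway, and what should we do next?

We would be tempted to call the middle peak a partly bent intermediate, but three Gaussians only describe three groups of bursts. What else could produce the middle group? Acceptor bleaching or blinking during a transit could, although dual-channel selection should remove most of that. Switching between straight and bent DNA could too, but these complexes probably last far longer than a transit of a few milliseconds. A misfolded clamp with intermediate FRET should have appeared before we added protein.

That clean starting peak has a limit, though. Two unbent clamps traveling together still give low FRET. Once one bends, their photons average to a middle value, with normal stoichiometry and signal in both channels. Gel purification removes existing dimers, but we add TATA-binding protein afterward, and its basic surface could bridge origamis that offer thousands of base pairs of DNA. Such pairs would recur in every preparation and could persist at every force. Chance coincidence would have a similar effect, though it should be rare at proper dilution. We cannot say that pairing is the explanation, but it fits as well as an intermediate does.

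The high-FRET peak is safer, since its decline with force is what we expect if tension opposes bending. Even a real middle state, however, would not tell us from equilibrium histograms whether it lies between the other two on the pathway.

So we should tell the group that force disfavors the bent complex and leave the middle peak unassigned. Pairing, which unusually bright bursts would hint at, is just one way that protein and origami might produce a signal together. Which control would cover the others too? We have origami without protein, but no protein-bound promoter without origami, since even the zero-force sample keeps the carrier. Our next experiment should therefore use the same labeled sequences as free duplexes, with and without protein, under matched conditions.

Limited experimental evidence from such clamps suggests that adding protein can bring a modest population near E = 0.4 to 0.5 that survives burst selection yet is missing on linear DNA. Theory would not have predicted that, and we must establish whether our construct does it. If the duplexes lack the middle peak and its share stays constant across forces and promoters, we will model it with a fixed area and compute bending from the two assigned peaks alone. Should it persist on duplexes or track force, a dye effect or real intermediate remains open.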